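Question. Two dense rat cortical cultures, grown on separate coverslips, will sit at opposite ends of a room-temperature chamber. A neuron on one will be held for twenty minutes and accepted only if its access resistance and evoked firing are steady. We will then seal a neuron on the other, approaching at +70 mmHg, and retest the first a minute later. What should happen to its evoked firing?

Model answer. Rundown is the obvious concern, but only cells with steady responses are accepted.

The retest does closely follow a physical intervention, and handled cells can mount responses that pass for their ordinary behaviour. Blood vessel cells, for instance, express introduced DNA poorly, probably because its arrival rouses their immune defences. In cortical cultures, sealing mechanically starts a calcium wave that makes responding neighbours more excitable without changing their input resistance. Nearby cells therefore need five to ten minutes, preferably ten, before measurement.

That wave needs a cellular route, apparently gap junctions, and physically disconnected networks do not respond. These neurons grow on separate coverslips, so there is no route between them. The first has also had twenty minutes to recover from its own seal.

Expect unchanged firing, and retest at one minute as planned.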